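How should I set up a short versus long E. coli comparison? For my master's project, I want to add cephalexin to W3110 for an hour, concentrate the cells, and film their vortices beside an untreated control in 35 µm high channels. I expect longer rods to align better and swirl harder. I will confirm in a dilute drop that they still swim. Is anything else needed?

Use W3110 Δflu for both lengths, and check the concentrated samples for clumps. Bench experience is that cephalexin can make the wild type clump badly, so your present design could measure stickiness along with shape. A dilute drop of healthy swimmers won't rule that out.

The deletion removes the adhesin Antigen 43. I recommend it because it has been used successfully for this purpose, rather than because anyone has traced the drug's effect to that protein.

Grow it in tryptone broth at 34 °C to OD600 0.7, with 0.01% cephalexin during the last hour for the long cells. Wash both batches the same way and match them at your maximum volume fraction. Watch for as long as you intend to film, counting clusters that hold together and disregarding fleeting swirls. Should clumps persist, try clearing debris or a drug-free way of lengthening cells, and repeat the inspection.

Also revise your prediction. At 35 µm and equal volume fraction, doubling this mutant's length weakens collective motion. If both batches stay dispersed and the long cells swirl less, keep the result.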